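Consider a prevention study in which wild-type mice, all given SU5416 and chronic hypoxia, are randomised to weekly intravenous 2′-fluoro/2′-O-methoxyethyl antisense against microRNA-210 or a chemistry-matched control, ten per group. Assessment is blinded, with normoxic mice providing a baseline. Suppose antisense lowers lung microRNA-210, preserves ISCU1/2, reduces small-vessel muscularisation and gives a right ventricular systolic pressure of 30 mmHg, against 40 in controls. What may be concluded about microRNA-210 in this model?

Antisense oligonucleotides bind microRNA-210 by base pairing and relieve repression of its targets, including the iron–sulphur cluster assembly proteins ISCU1/2. SU5416 inhibits VEGF receptors and, with hypoxia, promotes pulmonary vascular remodelling.

Could the antisense merely be interfering with SU5416? Both groups receive the drug and the same oligonucleotide chemistry, so effects of that chemistry on drug binding or clearance are shared. An artefact would require a sequence-specific effect on drug handling, and nothing here suggests one. Oligonucleotides are cleared mainly by nucleases and excretion, whereas SU5416 undergoes oxidative metabolism. Lower microRNA-210 and preserved ISCU1/2 also indicate that the antisense is acting as intended.

Provided the differences are clear against variation between animals, microRNA-210 contributes to the development of pulmonary hypertension in this model. Inhibiting it limits small-vessel muscularisation and lowers right ventricular systolic pressure by 10 mmHg, with the normoxic baseline showing how complete the protection is. The findings are consistent with action through ISCU1/2, and they support prevention, since treatment was not tested against established disease.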